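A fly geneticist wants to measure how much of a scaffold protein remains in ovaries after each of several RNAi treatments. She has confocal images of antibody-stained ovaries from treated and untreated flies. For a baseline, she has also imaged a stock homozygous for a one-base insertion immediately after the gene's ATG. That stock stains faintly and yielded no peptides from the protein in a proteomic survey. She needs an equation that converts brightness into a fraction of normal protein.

Unsaturated intensity is approximately background, B, plus a term proportional to protein. Wild type therefore gives W = B + S, where S is the normal specific signal.

The insertion disrupts translation from the first ATG, but the transcript may survive. Ribosomes can then probably start at a later in-frame ATG, even beyond many out-of-frame ones. Hence the stock gives M = B + fS, where f is the fraction remaining. Missing peptides cannot establish that f is zero, because surveys overlook scarce proteins.

A sample with true fraction p gives X = B + pS. Using the stock as the baseline yields

(X − M)/(W − M) = (p − f)/(1 − f).

If f is 0.1, a knockdown leaving a tenth appears complete. That value is a rough ceiling drawn from a single mammalian protein, so f must be measured here.

Separating B from fS requires an independent gene deletion, with its locus checked and transcript absent. Stained alongside the others, it gives N = B. Therefore

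f = (M − N)/(W − N) and p = (X − N)/(W − N).

The insertion stock is a valid baseline only if M and N are indistinguishable across replicates.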